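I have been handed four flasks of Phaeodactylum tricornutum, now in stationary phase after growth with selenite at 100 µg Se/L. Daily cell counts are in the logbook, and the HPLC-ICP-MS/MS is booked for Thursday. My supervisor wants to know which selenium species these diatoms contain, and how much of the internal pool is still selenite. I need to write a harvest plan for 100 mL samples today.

Ordinarily I would rinse with isotonic saline, but that mainly dilutes trapped medium. Selenite clinging to the surface could survive, and I would count it as internal. There is little room for error, since 10 µL of this medium holds 1 ng of selenium and a whole pellet may hold only tens to hundreds of nanograms.

The essential change is to wash repeatedly with phosphate present every time. It probably displaces bound selenite, and it largely spares the organic species.

1. I will make 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5, and keep it on ice. Calcium and magnesium stay out because they can precipitate phosphate.
2. I will pellet the cells at 5,700 × g for 20 minutes at 4 °C. Glass-fiber filtration can leave several times more selenite, even with washing.
3. I will resuspend each pellet in cold wash in a 5 mL tube, spin at 3,800 × g for 10 minutes at 4 °C, and draw off the liquid.
4. After three washes altogether, I will immediately freeze the pellets in liquid nitrogen.

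These settings are workable, but they are not optimized and have been tried on few organisms. I will therefore pool some culture and split it among one, two and three washes, each with and without phosphate. I need selenite and organic peaks per cell from the extracts, with standard addition to check the selenite peak. A clean last rinse would not reassure me, because bound selenite might never enter it.

I am looking for selenite to flatten out while the organic peaks stay level. If it keeps dropping, I will try a fourth wash. If the organic peaks drop too, I will suspect leakage or lost cells and adjust salinity or spin force. Whatever remains goes into my report as putative, wash-resistant selenite, since retention time cannot prove identity and washing cannot prove location.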